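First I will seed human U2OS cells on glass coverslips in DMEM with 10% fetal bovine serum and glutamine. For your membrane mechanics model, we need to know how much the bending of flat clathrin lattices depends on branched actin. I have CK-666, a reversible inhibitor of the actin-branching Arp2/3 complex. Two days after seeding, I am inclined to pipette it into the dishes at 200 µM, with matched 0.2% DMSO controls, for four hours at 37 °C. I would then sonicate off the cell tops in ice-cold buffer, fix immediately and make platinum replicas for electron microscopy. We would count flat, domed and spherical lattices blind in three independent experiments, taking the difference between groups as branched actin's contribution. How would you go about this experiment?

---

The difference between groups equals branched actin's contribution only if CK-666 actually removes branched actin from the lattices. Will it? A dose of 200 µM is well above its half-inhibitory concentration with purified protein, but it works by reversibly stabilising the inactive complex, so some nucleation remains. Here it enters medium containing 10% serum, whose albumin may bind the drug and whose growth factors stimulate Arp2/3 activators.

Would a tenth of the activity matter? Branching is autocatalytic, since each new filament can support further branches. Suppressing large networks elsewhere also frees actin monomers, while activators stay concentrated at clathrin sites. A small patch could therefore still assemble and bend a lattice even after lamellipodia have collapsed. Similar counts in both groups would then be misread as actin independence, and blind replication would faithfully reproduce that underestimate.

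Could branches instead regrow when the drug washes away during unroofing? Ice-cold buffer slows assembly, sonication removes soluble monomers and fixation follows immediately, so I dismiss that. Could sonication tear away spherical pits? It may remove some, but identical handling should largely preserve the comparison. The solvent troubles me even less, because 0.2% DMSO is low and matched.

How can I deepen the inhibition? Adding more drug invites solubility problems and unrelated effects. Removing serum reduces both binding and stimulation, although it can itself change lattice turnover, so the controls must share that change and the result will describe serum-free cells. Conveniently, platinum replicas resolve actin branches, so the same images can show whether the treatment worked.

I consider residual branching a substantial risk in serum, though its extent is uncertain. I would grow the cells as proposed, then rinse both groups into serum-free DMEM for the four-hour treatment. Alongside lattice shape, I would score branched actin at each lattice, also blind. If appreciable branching persists, the measured difference should enter the model as a lower bound on actin's contribution.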